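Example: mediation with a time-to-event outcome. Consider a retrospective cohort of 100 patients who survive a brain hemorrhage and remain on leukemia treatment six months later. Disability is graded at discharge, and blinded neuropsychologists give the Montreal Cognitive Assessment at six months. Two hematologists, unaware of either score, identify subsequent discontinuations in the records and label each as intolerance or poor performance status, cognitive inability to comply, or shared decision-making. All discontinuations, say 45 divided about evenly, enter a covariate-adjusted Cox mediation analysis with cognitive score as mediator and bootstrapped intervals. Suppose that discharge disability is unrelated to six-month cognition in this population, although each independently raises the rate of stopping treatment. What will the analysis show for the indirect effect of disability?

I need two links for an indirect effect: disability must shift cognition, and cognition must shift the rate of stopping. On the log hazard scale, the effect is approximately the product of those coefficients. Here the second link exists, but the first is zero.

My first worry is circularity. About 15 discontinuations are labelled as cognitive inability to comply, and these will naturally go with low cognitive scores, even with blinded raters. Could that manufacture mediation? All discontinuations count regardless of label, so relabelling would change neither the events nor their times. And even if the overlap strengthened the cognition coefficient, it would do so in both disability groups, which have the same cognitive distribution. It cannot supply the missing link from disability to cognition. A larger coefficient multiplied by zero still gives zero, although it would magnify chance imbalances.

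Next I ask whether the more and less disabled patients differ in some other way that spoils this cancellation. Everyone had to survive and stay on treatment for six months, so the disabled patients who remain may be unusually resilient. That could hide a relationship present in all hemorrhage patients, but the stated independence concerns this selected population, so it limits generalisation without changing the prediction. Covariate adjustment could also uncover an association if opposing relationships happened to cancel, but nothing here suggests that, and it would take a sizeable one to show with 100 patients and 45 events.

I therefore expect an indirect effect near zero on the log hazard scale, meaning an indirect hazard ratio near 1, with a bootstrap interval that will usually include the null. The proportion mediated should be near zero, though imprecise. Disability's effect will appear in the direct path, and cognition will predict discontinuation in its own right without mediating that effect.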